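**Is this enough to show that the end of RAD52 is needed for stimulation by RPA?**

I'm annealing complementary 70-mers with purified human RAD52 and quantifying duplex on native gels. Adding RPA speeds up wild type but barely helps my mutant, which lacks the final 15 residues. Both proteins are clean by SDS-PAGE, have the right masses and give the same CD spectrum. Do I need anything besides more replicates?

**Best answer:** Yes, you need to compare the same ring form. RAD52 can assemble into open and closed rings, and both would pass your checks. Closed rings can be unresponsive to RPA and bind ssDNA about an order of magnitude more weakly. Trimming the C terminus can make more of them, even when the mutant's open rings anneal normally. Results vary across labs, including preps with only closed rings, so check yours.

Run both proteins on a high-resolution cation exchanger (25 mM HEPES pH 7.0, reductant, 0.2–0.6 M NaCl). Expect open rings first, and verify with EM class averages. If both forms appear, report their proportions from a two-Gaussian fit. Isolate them with a five-column-volume salt hold at the first peak, finish the gradient, and gel-filter separately.

Now compare equal concentrations of open rings, counting ten subunits each, with and without RPA. Include magnesium, use about 0.3 nM strands and RPA, and titrate from below one ring per strand, since excess inhibits.

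If stimulation returns, those residues probably govern ring opening. If it doesn't, follow up with a direct RPA-binding test.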